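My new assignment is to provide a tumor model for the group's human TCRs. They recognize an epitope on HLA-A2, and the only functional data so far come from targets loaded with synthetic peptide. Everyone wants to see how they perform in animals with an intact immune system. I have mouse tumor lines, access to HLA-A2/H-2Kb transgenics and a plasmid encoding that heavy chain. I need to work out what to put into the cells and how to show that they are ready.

The usual route would be a single-chain trimer with mouse β2m and either Y84A or a disulfide trap, but with this chimera both can leave a proven TCR completely silent. Mouse β2m may support the human domains poorly, or the substitutions may upset presentation. Supplying full-length antigen beside the heavy chain is no safe escape, even with ubiquitin attached, since mouse cells may not process or load the epitope well.

My main decision, then, is to use human β2m, leave Y84 alone and put in H74L, which is reported to stabilize peptide binding. Both numbers refer to the mature chain. The human β2m leader will run straight into my epitope. After that come 15 residues of glycine-serine linker without cysteine, mature human β2m, another glycine-serine stretch of 20 residues, and the chimeric heavy chain with its membrane anchor. I will order an irrelevant-epitope twin as well.

First I want to see our T cells respond to pulsed cells expressing the untethered chain, with IFN-γ pretreatment if HLA is dim. Otherwise I could not tell whether to blame the receptor or the construct. Then I will stain the trimer lines for human β2m and try small killing and cytokine assays on both, reading some supernatant undiluted in case there is hardly any signal.

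I cannot assume success, because support extends to just one epitope and receptor family. Nor do I know which feature does the work, and H74L could be unnecessary. If nothing responds, I will alter β2m species and groove residues separately and let specific T-cell activity decide.

Each tumor line also gets an almost nonbinding TCR, since plentiful antigen could make weak receptors look good. Finally, I will grow engineered and parental tumors in the transgenics to check for rejection, though human β2m need not cause it. Whether the epitope is naturally processed will remain a separate question.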